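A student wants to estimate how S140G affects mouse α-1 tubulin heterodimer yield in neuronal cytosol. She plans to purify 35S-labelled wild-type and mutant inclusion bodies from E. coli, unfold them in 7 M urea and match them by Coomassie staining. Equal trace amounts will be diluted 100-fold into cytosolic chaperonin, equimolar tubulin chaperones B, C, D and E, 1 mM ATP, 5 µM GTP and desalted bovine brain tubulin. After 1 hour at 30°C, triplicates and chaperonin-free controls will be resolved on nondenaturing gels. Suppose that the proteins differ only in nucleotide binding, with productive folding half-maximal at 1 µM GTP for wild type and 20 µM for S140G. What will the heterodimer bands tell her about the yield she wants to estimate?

The obvious reading is that the ratio of mutant to wild-type heterodimer bands gives the relative yield in neurons. Inputs are matched, the controls establish chaperonin dependence, and the triplicates measure scatter. Assuming simple saturation, folding at 5 µM GTP reaches 5/(5 + 1), or 83% of maximum, for wild type and 5/(5 + 20), or 20%, for S140G. The mutant band should therefore be roughly a quarter as strong.

Could starting from urea-denatured bacterial protein create that difference? It would have to handicap the mutant selectively. Both proteins receive the same treatment, the residual urea is only 70 mM, and both use the chaperonin and cofactor pathway that newly translated tubulin follows. Since they differ only in nucleotide binding, their origin should not distort the ratio.

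The GTP concentration, however, acts directly on the one property that distinguishes them. Cytosol contains roughly several hundred micromolar GTP, far above either half-maximal value. At 500 µM, wild type would fold at nearly 100% of maximum and S140G at about 96%. Even at 200 µM, the mutant would reach about 91%. The desalted brain tubulin brings some bound nucleotide, but nowhere near enough to bring her reaction into that range.

Her bands will thus show a real, roughly fourfold defect under limiting GTP, while greatly overstating the loss in neuronal cytosol, where the yield should be within about 10% of wild type. To estimate that yield, she should run the reactions at around 0.5 mM GTP, ideally as part of a titration from 1 µM to 1 mM. The two bands should converge as GTP rises.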